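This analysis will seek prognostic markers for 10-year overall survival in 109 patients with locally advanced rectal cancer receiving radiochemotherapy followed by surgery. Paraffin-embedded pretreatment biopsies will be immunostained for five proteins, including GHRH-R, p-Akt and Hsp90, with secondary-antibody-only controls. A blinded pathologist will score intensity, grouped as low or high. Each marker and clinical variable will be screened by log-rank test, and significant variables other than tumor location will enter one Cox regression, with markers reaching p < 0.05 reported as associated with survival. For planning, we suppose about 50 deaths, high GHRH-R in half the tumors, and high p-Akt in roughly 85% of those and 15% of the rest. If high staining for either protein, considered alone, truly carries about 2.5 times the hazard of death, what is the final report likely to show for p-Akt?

Most likely, p-Akt will pass the log-rank screen but lose significance in the Cox model, and so be left off the reported markers despite being truly prognostic.

With 50 deaths and an even split, the standard error of its log hazard ratio is roughly 0.28, giving about 90% power for a ratio of 2.5. GHRH-R should pass too, so both will enter the model. However, the two stains agree in 85% of tumors, leaving only about 16 discordant patients to separate their effects. Their correlation of 0.7 raises the standard error to roughly 0.40, while mutual adjustment shrinks each hazard ratio to around 1.7. That leaves p-Akt roughly a one in four chance of reaching p < 0.05. Which marker survives, if either, will be largely chance.

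A nonsignificant adjusted result should therefore not be read as showing that p-Akt is unrelated to survival. We will report the markers' overlap, fit each separately with the clinical variables, and test the pair jointly.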